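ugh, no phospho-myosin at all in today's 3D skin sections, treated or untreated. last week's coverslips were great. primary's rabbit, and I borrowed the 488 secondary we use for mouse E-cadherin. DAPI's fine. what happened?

It's almost certainly the secondary. The one you use for mouse E-cadherin antibody is anti-mouse, so it won't detect your rabbit primary. Check the tube to confirm.

You can probably rescue these slides. Soak the coverslips off in TBS, wash, reblock for 30 minutes and add anti-rabbit secondary at about 1:500 for an hour at room temperature. If the sections also have mouse E-cadherin primary on them, choose 568 or 647, since green is now taken. If they dried out or were hard mounted, fresh sections are easier.

Stain a spare cell coverslip alongside as a positive control. If that works but the sections stay blank, reapply the primary overnight at 4°C and, for paraffin sections, check your antigen retrieval.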